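Stress signalling in freshly plated MC3T3-E1 bone cells could be misread as a sick culture. In fact replating itself induces it for several hours, possibly because spreading stretches the membrane, and it subsides by the next day.

BeHAPe cells, used for sodium channel recording, develop membrane blisters after pipetting or a change to fresh medium, probably because of an accidental mutation. Electrodes then seal badly. Both lines display their reaction to handling as though it were their nature.

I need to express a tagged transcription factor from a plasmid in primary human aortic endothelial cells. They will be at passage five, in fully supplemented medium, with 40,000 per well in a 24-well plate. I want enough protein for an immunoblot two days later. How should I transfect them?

My equivalent of replating or pipetting is putting DNA into the cytosol. These cells probably detect it and shut down the transgene, so plain lipofection would make them seem nearly untransfectable. Rest and gentleness help the other two lines, but even gently delivered DNA can be sensed.

I'll therefore lipofect with MRT67307, which blocks the sensing pathway's kinases TBK1 and IKKε and gives four- to fivefold more protein in this medium. Each well gets only 100 ng DNA, or 2.5 µg per million cells, with 5 µM inhibitor added just beforehand. After four hours I'll rinse and add inhibitor again. I'll wash it out at 24 hours and harvest a day later.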